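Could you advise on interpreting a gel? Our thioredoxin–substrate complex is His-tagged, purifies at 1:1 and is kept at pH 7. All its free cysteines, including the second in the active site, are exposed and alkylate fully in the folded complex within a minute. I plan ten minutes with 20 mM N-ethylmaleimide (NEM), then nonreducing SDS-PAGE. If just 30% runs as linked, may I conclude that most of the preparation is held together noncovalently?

A low linked fraction from a fully paired complex makes me ask whether anything could react after the quench, since that would turn the original species into products before you saw it. In protein disulfide isomerase complexes, the second, resolving cysteine probably hides from NEM and then severs the bond as the protein opens up.

That route requires a thiol that is still uncapped when SDS arrives. Yours are all accessible and blocked well within your incubation, which is just where ordinary NEM trapping works.

So yes, you could conclude that about 30% of the blocked preparation is disulfide-linked and that the remainder is associated noncovalently. Keep your protocol, load reduced and nonreduced samples equally, and calculate linkage as 1 − (nonreduced monomer ÷ reduced monomer).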